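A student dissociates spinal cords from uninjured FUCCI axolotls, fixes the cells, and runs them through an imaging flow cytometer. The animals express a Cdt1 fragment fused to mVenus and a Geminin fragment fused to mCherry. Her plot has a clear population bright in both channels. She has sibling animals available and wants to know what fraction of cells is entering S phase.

**Does the double-positive gate give that fraction?**

No. The axolotl Cdt1 probe returns before division, so the gate collects cells at G1/S and at G2/M through mitosis. A cytometer sees the same ambiguous colors as a microscope. She should report "G1/S or G2/M."

**How can she separate them?**

She should give the siblings EdU until fixation, for longer than G2 plus M, roughly nine hours in spinal cord. G2/M cells will have replicated during labeling, whereas G1/S cells have not detectably started. A brief pulse misses both. After setting aside mitoses by their condensed chromatin, she calculates:

G1/S fraction = double-positive fraction × EdU-negative share of double positives.

The EdU-positive remainder is G2/M.

**What should she verify?**

Mitoses and most mCherry-only cells should contain EdU, and mVenus-only cells should essentially lack it. Unlabeled mitoses call for a longer pulse, while many labeled mVenus-only cells call for a shorter one. Results differ between laboratories, so she should also confirm both windows by following live cells through a cycle.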